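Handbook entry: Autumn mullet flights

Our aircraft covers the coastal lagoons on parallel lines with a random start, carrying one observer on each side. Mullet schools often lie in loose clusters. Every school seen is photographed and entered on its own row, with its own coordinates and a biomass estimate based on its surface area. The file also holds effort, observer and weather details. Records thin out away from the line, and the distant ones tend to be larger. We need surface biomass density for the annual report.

Most people would start by fitting a detection function with size as a covariate, and for these flights that is correct.

That approach misleads when observers decide which schools belong together, splitting clusters nearby and merging them farther out. Our records are individual schools with their own coordinates, so no such decision enters the data. The shortage of small, distant schools can be read as missed detections.

1. Calculate each school's perpendicular distance from the line, and total the distance searched, L. Exclude transit and circling, because those are not standard search effort.

2. Plot the distances and choose a truncation distance, w. Dropping roughly the farthest 5% is a common starting point, because isolated distant records can distort the fit.

3. Fit half-normal and hazard-rate detection functions with log school biomass as a covariate, because large schools remain visible farther away. Try observer, wind and haze too, since these can alter visibility.

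4. Select by AIC and inspect goodness of fit. Look hardest near the line, where the curve has most influence on density.

5. Obtain each school's average detection probability within w, called p, and calculate D = Σ(B/p)/(2wL), where B is its biomass. Dividing by p accounts for similar schools that went unseen. If a few very small probabilities dominate the sum, truncate more tightly and refit.

6. Resample whole transects and refit each time to obtain an interval. Neighbouring schools are not independent, so resampling single rows would understate the uncertainty.

7. Before comparing years, calibrate biomass estimates and standardize for conditions, so that a change of crew or weather is not mistaken for a change in mullet.

8. Report the result as a relative index of surface biomass. The fitted curve cannot account for schools too deep to see or overlooked on the line itself.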